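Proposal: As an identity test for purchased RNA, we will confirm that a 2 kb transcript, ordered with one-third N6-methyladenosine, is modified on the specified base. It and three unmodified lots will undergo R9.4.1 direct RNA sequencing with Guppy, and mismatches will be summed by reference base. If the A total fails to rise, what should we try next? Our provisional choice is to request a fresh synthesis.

Review: Before reordering, consider whether a class-wide average could pass a good lot. Such averages can bury a few responsive sites in background, and when adjacent signals mix, they may reflect how easily each class is misread more than which was altered.

On this platform the background is about 11% substitutions, and methylated adenosines barely move pooled rates even at one-third input. You could reject sound material. Nor would the totals diagnose a mix-up: biotinylated C mainly inflates errors at U, already the worst-called base, probably by unsettling neighbouring calls.

Since the sums can miss a modified base or accuse the wrong one, your fallback should be to reanalyse the same reads site by site. Subtract the unmodified lots' error rate at each position, and let their scatter define the noise and the coverage you require. Then compare the 100 highest-ranking sites with the 100 lowest and with overall composition. A correct lot should show excess A at the top, although that suggests only the parent base. Make the acceptance criterion an A enrichment that survives other cutoffs and is absent between unmodified lots.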